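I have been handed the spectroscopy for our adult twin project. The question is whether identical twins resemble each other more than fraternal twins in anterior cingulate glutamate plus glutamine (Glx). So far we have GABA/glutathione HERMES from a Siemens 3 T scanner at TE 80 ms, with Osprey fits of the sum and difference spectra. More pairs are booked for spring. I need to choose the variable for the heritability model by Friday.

A twin correlation depends on where each person stands relative to everyone else, so I need a trustworthy ranking. My instinct is to take the sum, with every transient and no subtraction. But the GABA difference spectrum uses those same transients, and its Glx is usually less scattered in adults. I should expect a coefficient of variation (CV) in the low to middle teens, against 20% or more for the sum.

Random measurement error would appear in my model as unshared environment. Worse, sum Glx can vary with linewidth, so twins whose heads shim alike might look chemically alike. Even the difference estimate does not reliably order people as short-TE PRESS does. Converting to z-scores would leave that order untouched.

My first request is therefore same-voxel short-TE PRESS for the spring visits, as the primary phenotype. For existing scans I will register an exploratory model using the difference estimate and repeat it with the sum as a sensitivity check. I will never pool the three.

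Before seeing zygosity, I will calculate each measure's SD/mean and linewidth correlation, separately for any additional scanner or region. Extra spread in the same people would suggest noise. I will also review frequency drift, since it alters Glx co-editing. Afterwards I will compare spectral quality between twin types and adjust for linewidth, plus scanner if we use a second.

For secondary group contrasts, 16 × (CV/d)² gives the number per group for a d% difference, with CV in percent, at 80% power and two-sided α = 0.05. That assumes unrelated people, so heritability needs its own calculation.

With spring's paired data, I will compute a consistency intraclass correlation, requiring more than about 0.75 for substitution, and a Spearman correlation controlling for linewidth. Regressing the between-method percentage difference on the two methods' mean will test for proportional bias. Experience elsewhere is mixed, so our own check decides.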